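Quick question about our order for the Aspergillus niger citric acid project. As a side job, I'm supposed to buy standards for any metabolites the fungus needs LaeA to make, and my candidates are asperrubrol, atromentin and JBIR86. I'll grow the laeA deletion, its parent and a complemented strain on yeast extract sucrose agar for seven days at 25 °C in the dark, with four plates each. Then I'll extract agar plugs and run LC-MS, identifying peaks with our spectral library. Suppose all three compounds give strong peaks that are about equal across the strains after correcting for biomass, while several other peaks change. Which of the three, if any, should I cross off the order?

The measurement is the amount of three compounds in week-old colonies on one rich agar in darkness. The purchase depends on whether the fungus needs LaeA to make them, presumably including under the conditions of a citric acid project. The first link, from peak to compound, is reasonably secure. Library matches can confuse isomers, but three strong matches all being wrong is unlikely, and the medium is an implausible source of these specialised metabolites.

The strain comparison is also sound. Four plates each, biomass correction and a complemented strain should expose a large loss of production, and the other changing peaks, provided complementation restores them, show that the deletion has an effect. Detector saturation or accumulation over seven days could conceal a partial reduction, but neither could produce a strong peak from a strain making nothing. I would accept that the mutant makes all three on these plates.

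The weak step is carrying that conclusion beyond these plates. LaeA works with the light-responsive velvet proteins, and the clusters it influences also respond to carbon, nitrogen and pH. A cluster can therefore need LaeA in one environment and be switched on without it in another. Yeast extract sucrose strongly promotes secondary metabolism, making it a plausible place for such a bypass, and it is far from an acidic, nutrient-limited citric acid culture. Extra plates would only repeat the same environment. Nor do the changing peaks help, since LaeA's control of other clusters says little about these three.

Cross none off on this result. I am confident it would show that LaeA is dispensable for all three on this agar in the dark, but dependence under other conditions remains a real, unproven risk. Keep the three standards on the order, and compare the same strains under your citric acid production conditions before calling any compound LaeA-independent.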